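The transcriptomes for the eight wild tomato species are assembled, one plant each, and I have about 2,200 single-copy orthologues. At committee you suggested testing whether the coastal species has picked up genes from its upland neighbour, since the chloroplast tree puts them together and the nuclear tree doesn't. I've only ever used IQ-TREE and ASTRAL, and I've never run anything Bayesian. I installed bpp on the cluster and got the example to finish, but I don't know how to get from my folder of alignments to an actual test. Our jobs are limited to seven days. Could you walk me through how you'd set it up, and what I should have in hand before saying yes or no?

I'd fit bpp's introgression model (MSC-I) on your fixed ASTRAL topology, learning on four or five species and checking with all eight, and test whether phi, the proportion contributed by the upland species, is distinguishable from zero.

1. Choose the coastal and upland species, the closest relative of each and an outgroup. Check in your IQ-TREE gene trees whether coastal plus upland outnumbers the other discordant arrangement, since incomplete lineage sorting predicts equal counts. Look for strong imbalances among the other species too.
2. Clean the alignments, removing suspected paralogues and misaligned isoforms, but don't select loci by topology. Map reads back to call heterozygous sites as IUPAC codes and turn on phase, because assemblies collapse alleles.
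3. Put the alignments in one file as consecutive PHYLIP blocks, without concatenating them. End sequence names with ^plantID and write an Imap file linking plants to species.
4. Use bpp --msci-create to add an upland-to-coastal edge to the rooted tree, checking which parent phi refers to. Make a reverse-direction model too.
5. Adapt the example control file, with speciestree and speciesdelimitation at 0 and phiprior = 1 1. Use broad gamma priors with shape 2, centring theta on observed heterozygosity and root tau on about half the distance to the outgroup.
6. Pilot 200 loci to estimate run time, which grows roughly with locus number. For the full set, start with 50,000 burn-in iterations and 200,000 samples taken every second iteration, using two seeds per model and about eight threads. Set checkpoint and test --resume before relying on it for the seven-day limit. Queue the eight-species runs first, splitting the loci into random halves to shorten them.
7. Calculate the Savage–Dickey Bayes factor, which with this prior is about 0.01 divided by the fraction of phi samples below 0.01.

To say yes, you want agreeing chains, ESS above 200, a Bayes factor above about 100, and a result that survives different priors and using third codon positions only. If phi is only a few percent, also require support in both species sets, with and without any major gene flow elsewhere modelled. Those choices can flip a weak result from single sequences, and phasing may not prevent that, so report conflicts as unresolved. If support is consistently absent, report the upper bound on phi and simulate to see what you could have detected. Chloroplast capture can leave almost no nuclear trace, so a negative result wouldn't rule out past hybridisation.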